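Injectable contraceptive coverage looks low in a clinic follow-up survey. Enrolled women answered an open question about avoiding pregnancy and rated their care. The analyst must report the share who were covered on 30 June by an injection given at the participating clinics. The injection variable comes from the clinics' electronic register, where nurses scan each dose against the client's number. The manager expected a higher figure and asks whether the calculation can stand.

The usual approach is to divide recorded users by eligible women, and it can undercount when the record depends on what women volunteer. In that case, describing every method to every respondent can uncover substantial modern use, sometimes doubling reported injectables and implants. Modern gains can rival traditional gains when all methods count, and tend to exceed them under most-effective-method coding. Evidence differs between settings, so check with a local pilot before relying on the interview answers for prevalence.

Here, however, the variable comes from doses scanned when they were given. A woman's failure to mention her injection cannot remove it from the register, so further questioning would leave this figure unchanged.

Go ahead with the ordinary calculation. Remove duplicate entries, find each woman's latest injection on or before 30 June, and count her as covered if that date falls within the product's protection period. Divide by all eligible enrolled women, applying weights if the design requires them. Report the result as coverage by injections from participating clinics.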